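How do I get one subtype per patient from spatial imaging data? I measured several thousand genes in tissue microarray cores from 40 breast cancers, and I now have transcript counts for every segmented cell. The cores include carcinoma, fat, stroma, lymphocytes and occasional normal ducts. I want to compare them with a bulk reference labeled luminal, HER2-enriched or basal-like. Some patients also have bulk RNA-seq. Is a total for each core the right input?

Use only the carcinoma cells for your main total. Identify them by markers and morphology, plus inferred copy number if your panel allows, then sum their raw counts per patient and normalize to the reference. A tiny core need not contain the mixture found in a bulk specimen, so including its fat, ducts and lymphocytes can shift it toward the wrong group. Keep whole-core totals as a comparison. Reports vary between labs, so test both on your patients with bulk data. This choice may fail for classes defined mainly by stroma or immunity.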